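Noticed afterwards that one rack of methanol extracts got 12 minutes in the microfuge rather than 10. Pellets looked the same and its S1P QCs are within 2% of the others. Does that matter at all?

No, that doesn't matter. The spin only needs to pellet the precipitated protein, and S1P stays in the methanol supernatant whether it gets 10 minutes or 12. Your matching pellets and QCs within 2% back that up.

Note the time in the run record and use the results as they are.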